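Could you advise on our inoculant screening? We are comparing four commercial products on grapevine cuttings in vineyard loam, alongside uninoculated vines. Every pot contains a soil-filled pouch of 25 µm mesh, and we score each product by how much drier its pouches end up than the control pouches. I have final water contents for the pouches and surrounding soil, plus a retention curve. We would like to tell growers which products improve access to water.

Hold the recommendation until you know what the pouch itself does. As loam dries, mesh can interrupt water flow, and your score could reward products for crossing an obstacle that no vineyard contains.

Set up replicated 5 cm cores of fungus-free loam at pot density, with and without pouch fabric halfway up. After saturation, allow evaporation from the top only. Record weights morning and evening, and log tensiometers 1.25 cm above and below the midpoint. The fabric is obstructing flow if it widens the difference between sensors at comparable flux.

For each pot, turn the surrounding soil's moisture into a potential, since some products may dry the whole pot more. Locate that potential in the upper sensor records and convert the matching lower readings into two expected pouch moistures, one divided and one undivided. Mark any extrapolated values.

Confirm that uninoculated pouches fit the divided expectation. Then score products as undivided expectation minus observed moisture. A score near zero, given replication error and differences in geometry and drying rate, shows no extra depletion.

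This approach has had little testing, and pouches can miss benefits to soil structure. Before rejecting a product, compare retention and conductivity in intact, mesh-free inoculated and control cores.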